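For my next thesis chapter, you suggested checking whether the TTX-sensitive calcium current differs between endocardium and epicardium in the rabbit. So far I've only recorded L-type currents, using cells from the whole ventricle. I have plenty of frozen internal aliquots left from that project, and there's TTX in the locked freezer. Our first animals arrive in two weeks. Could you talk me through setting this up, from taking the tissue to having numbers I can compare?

I'd compare paired endocardial and epicardial cells from each heart, using the first rabbit to establish that you can detect the current. Make fresh internal, because L-type aliquots usually contain cesium and often sodium salts of ATP or phosphocreatine. Both ions, like potassium, flow out through sodium channels. That current survives TTX subtraction and can hide the calcium current or distort a regional difference. How much it hides in rabbit is uncertain, so use impermeant NMDG from the start: (in mM) 150 NMDG, 5 EGTA and 4 MgATP, pH 7.3 with HCl, with osmolality slightly below the bath's.

After Langendorff digestion, shave about 1 mm from each surface of the left ventricular free wall, avoiding Purkinje strands, and dissociate separately. Seal in Tyrode's, then wash thoroughly into (in mM) 150 NMDG-Cl, 2 CaCl2, 1 MgCl2, 10 HEPES and 10 glucose, pH 7.4, with 10 µM nifedipine.

Hold at −100 mV, since a typical L-type holding potential inactivates these channels. Apply 50 ms steps from −70 to 0 mV before and during 30 µM TTX, averaging five runs. Check your stock, as 1 mg makes only about 100 mL. Subtract only records with stable leak and access, and expect a few pA/pF. If a cell's difference current is outward, allow longer dialysis and check for drift. Raising calcium to 5 mM should enlarge the inward current, which helps exclude residual sodium.

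Divide peak difference current at each voltage by capacitance and compare regional mean curves paired by rabbit. Start with three to five cells per layer from about six hearts, alternating which layer you record first.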